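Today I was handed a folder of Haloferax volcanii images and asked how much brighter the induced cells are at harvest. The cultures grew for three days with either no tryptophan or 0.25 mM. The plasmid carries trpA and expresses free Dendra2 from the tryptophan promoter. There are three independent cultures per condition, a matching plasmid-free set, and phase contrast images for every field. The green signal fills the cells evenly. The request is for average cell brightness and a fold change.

A little protein can probably make a visible spot if it assembles with itself. That is why stationary cultures expressing a stable, polymerizing fusion can mislead: leak gives several dim spots, continuous induction gives one bright probable aggregate, and the share of cells with foci looks alike. With such a fusion, I would need to characterize the spots and follow them through regrowth.

This construct is free Dendra2, however. It has no polymerizing partner and is not expected to form foci, which agrees with the even signal. Ordinary whole-cell intensity answers the question, so I will go ahead as requested.

1. I will confirm from the metadata that exposure, illumination and gain match, and check that the brightest cells are not saturated.
2. I will outline cells in phase contrast, so that dim cells are as likely to be included as bright ones. Debris, overlapping cells and cells cut by the image edge will be excluded.
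3. For each cell, I will take the mean raw green pixel value and subtract the background from a cell-free part of the same field.
4. I will plot those values logarithmically next to the plasmid-free cells, which show how much of the signal is autofluorescence.
5. I will average within each culture, then across cultures, treating the three cultures as the replicates and showing their spread.
6. I will calculate fold change as (induced mean − plasmid-free mean) / (uninduced mean − plasmid-free mean). If the uninduced cells cannot be distinguished from the control, I will report the intensities alone, because the ratio would be unstable.

Any basal expression is part of the uninduced brightness at harvest, which is what I was asked to measure. I will label the result as a day-three comparison and send it with representative images on a shared display scale. The existing folder is enough for the job.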